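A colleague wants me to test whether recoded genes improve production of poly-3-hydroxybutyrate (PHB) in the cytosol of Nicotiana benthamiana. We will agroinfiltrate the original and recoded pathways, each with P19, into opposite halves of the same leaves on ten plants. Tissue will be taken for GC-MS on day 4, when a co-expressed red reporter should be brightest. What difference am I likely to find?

Variation between leaves would normally worry me, but each leaf carries both pathways.

What holds my attention is that a rapid response decides when a separate, cumulative one gets judged. A low rate then passes for no activity, since neither has produced anything visible. Morpholinos, which alter RNA splicing, can be misjudged like this in mature lab-grown retina: their effect grows for weeks, possibly through slow uptake, long after it would peak in flat cultures.

My reporter keeps the fast schedule, while the polymer probably keeps a slow one. I am likely to find two blanks, and could wrongly report that recoding achieves nothing.

Cytosolic PHB can remain below detection throughout days 3–5, however bright the leaves are. It becomes quantifiable with a second infiltration on day 5 and harvest on day 13, so I will use both, giving each marked half its original mixture from fresh cultures and treating pathway-free controls alike. Possible toxicity is a reason to record damage at harvest. I will shorten the wait only if a pilot shows measurable polymer sooner.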